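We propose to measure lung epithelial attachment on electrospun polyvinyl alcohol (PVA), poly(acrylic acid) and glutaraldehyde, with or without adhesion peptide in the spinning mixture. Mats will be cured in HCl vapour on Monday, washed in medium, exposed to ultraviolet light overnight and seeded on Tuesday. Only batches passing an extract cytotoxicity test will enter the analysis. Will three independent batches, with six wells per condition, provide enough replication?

Review: Residual glutaraldehyde is the obvious objection, but your extract test covers it. My concern is that the sole difference between your groups is an unbound additive that must endure a wash. Finishing steps can dislodge a lightly held payload without visibly harming its vehicle. People who deliver proteins with baculovirus face this when filtering concentrated stocks: gene delivery holds up while protein delivery falls, probably because the cargo escapes a sheared envelope.

Here the fibres are the vehicle, and medium draws the peptide out of them. You would effectively compare plain PVA with plain PVA, and extra replicates would only make you more confident that the peptide does nothing.

Please revise the schedule before fixing the sample size. In this formulation, the peptide is retained without separate coupling if the first soak after curing is 1 M NaOH, although the mechanism is unknown. Hold both groups dry under vacuum on Monday, and immerse them that evening for 12 hours at room temperature. On Tuesday, wash with medium until its pH is unchanged, and run the 12-hour ultraviolet exposure overnight. On Wednesday, soak in medium for six hours at 37 °C and seed. Count attachment after gentle shaking, and use the variation among these three alkali-treated batches to decide how many more you need.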